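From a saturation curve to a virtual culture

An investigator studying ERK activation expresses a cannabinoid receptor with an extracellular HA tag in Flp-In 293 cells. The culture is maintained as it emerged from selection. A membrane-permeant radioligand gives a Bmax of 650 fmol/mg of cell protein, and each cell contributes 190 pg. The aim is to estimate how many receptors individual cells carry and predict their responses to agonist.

Look at receptor staining in individual cells before choosing any distribution. It is easy to expect clonal behaviour from cells sharing an integration site, yet selection has tested only their antibiotic resistance. One receptor may give an even pool, while another gives everything from no detectable signal to intense staining. In the second case, a narrow model predicts too many responsive cells with too few receptors each. The evidence for this is qualitative and offers no standard spread to borrow.

Use flow cytometry, or microscopy with cells counted by nuclei, and place the detection limit using the parental line. Because this ligand enters cells, stain after permeabilisation. Staining live cells in the cold reports only the surface and can miss substantial internal stores.

Next, anchor the scale. The mean is M = 0.602 × Bmax × P, where P is protein per cell, so 0.602 × 650 × 190 gives about 74,000 receptors.

Build the culture by resampling background-corrected intensities adjusted to average M. For a parametric version, place the undetectable fraction f near zero and centre the rest on a mean m = M/(1 − f). Lognormal expressers with coefficient of variation c take σ² = ln(1 + c²) and μ = ln(m) − σ²/2. The whole population then has a CV of √[(c² + f)/(1 − f)].

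When staining must wait, run broad mixtures beside the narrow case at the same M. Combine f values of 0, 0.25 and 0.5 with c values from 0.35 to 1.5, and repeat with a low nonzero count in the negatives. Report these as assumptions, and measure if they alter the ERK conclusion.

Finally, test the simulated mean, negative proportion and highest counts against the observations. If feasible, co-stain HA and phosphorylated ERK, comparing positive and negative neighbours within wells. Should uniform cells be needed, collecting the brightest tenth can help, after which both Bmax and staining must be repeated.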